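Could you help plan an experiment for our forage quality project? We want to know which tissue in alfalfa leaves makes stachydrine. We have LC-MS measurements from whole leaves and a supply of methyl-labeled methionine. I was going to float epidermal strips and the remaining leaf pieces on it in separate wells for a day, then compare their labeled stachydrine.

An isolated tissue can lose its product and so appear inactive. Lupin peels lose nearly all their alkaloids within hours. Alfalfa may differ, which you can check by comparing unlabeled stachydrine before and after floating.

Feed whole detached leaves through their petioles instead, peeling and freezing only at harvest. Sample early and repeatedly, extending beyond a day if labeling is faint. Find which tissue leads in both labeled stachydrine and percent labeling, and measure labeled methionine to check delivery. Confirm the location by mass spectrometry imaging, since rapid import remains possible.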